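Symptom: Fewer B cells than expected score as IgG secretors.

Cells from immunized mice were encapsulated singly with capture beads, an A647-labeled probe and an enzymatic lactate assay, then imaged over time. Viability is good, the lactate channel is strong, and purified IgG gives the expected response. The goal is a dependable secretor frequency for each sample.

Lowering the positivity threshold is the usual first move, but it cannot recover destroyed dye. Live B cells plus lactate reagents can extinguish A647, sometimes fading half the occupied droplets.

Repeat with and without those reagents. Before scoring secretion, measure each whole droplet's largest drop from its starting intensity, as a percentage. Drops exceeding the median plus three standard deviations of occupied, kit-free controls mean IgG is unmeasurable, never zero. State their frequency. Removing them preferentially removes high lactate producers, so when they are common, quote the kit-free secretor frequency.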